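Anyone preparing mouse gut for a protein blot would assume that scraping off the lining and freezing it is safest, since it's fastest. Yet I read that this can leave the transporter LAT4 badly degraded, probably because ruptured cells meet digestive enzymes. Slowly releasing intact, washed villi in the cold gives usable protein.

I take from this that material keeps changing during handling, and that the conditions can count for more than the minutes.

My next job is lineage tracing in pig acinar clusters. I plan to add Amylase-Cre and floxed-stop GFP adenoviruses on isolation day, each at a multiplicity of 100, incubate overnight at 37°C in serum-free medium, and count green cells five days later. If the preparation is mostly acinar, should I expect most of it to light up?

Starting promptly feels safe, just as scraping does, but the cells then spend a night free to change. My equivalent of intact LAT4 is an active Amylase promoter. Human acinar cells rapidly lose that activity in the warm as they turn duct-like, and I suspect pig cells do too. If so, I'll see sparse labelling, and could mistake unlabelled acinar descendants for another lineage. Washing won't cure it, since the change is in the cells' own gene expression.

In human cells, 4°C holds the differentiated state yet permits adenoviral transduction, so a cold night labels nearly 30% and beats a warm one. That is untested in pig, so I'll split one preparation between overnight exposures at 4°C and 37°C, wash both, and score after five days at 37°C with 5% serum. Constitutive GFP adenovirus at each temperature will report delivery. If my suspicion is right, the cold half should show more Cre labelling relative to delivery.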